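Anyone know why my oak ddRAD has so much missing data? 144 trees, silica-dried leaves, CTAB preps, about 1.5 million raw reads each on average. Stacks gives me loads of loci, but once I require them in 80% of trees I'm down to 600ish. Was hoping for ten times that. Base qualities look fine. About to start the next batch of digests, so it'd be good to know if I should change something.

Most likely your reads are spread over too many fragments, so each tree samples a different subset. A few poor samples could be making it much worse. Hold the digests for a day and check retained reads, locus counts and mean depth per tree in the Stacks logs.

1. If depth is below about 10x in most trees, the library is too complex for the sequencing. For example, 1.5 million reads over 200,000 fragments is only 7.5x before losses. Narrow the size window or use a rarer cutter, aiming for 20,000 to 40,000 loci at 20x or more. An in silico digest of the Quercus robur genome will help you choose.

2. If missingness is concentrated in certain trees, suspect uneven pooling or poor digestion, since oak tannins and polysaccharides carry through CTAB. Drop trees below roughly 500,000 retained reads and refilter. For new preps, add a sorbitol prewash and 2% PVP. Bead clean existing DNA, quantify by fluorescence and check trial digests on a gel.

3. If trees share loci mainly within their own pool, the size windows differed. Compare pool traces, then size select together where the barcodes allow, ideally on a Pippin. Randomise populations across pools.

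4. If depth is good and there's no pattern, Stacks may be splitting alleles, as oaks are very heterozygous. Try M from 2 to 6 with n equal to M on about 20 trees, or map to the reference. Also check that you're filtering as intended, since -r applies within populations and -R across all trees. If you've sampled distant oak species, restriction site loss matters too, so filter each group separately.

The quickest test is to rerun populations on your 30 best covered trees. A big jump in loci points to depth or weak samples, and resequencing rebalanced libraries should help.

If the two batches must be analysed together, keep the enzymes and window and buy more reads instead. Repeat six trees across batches to check they match.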